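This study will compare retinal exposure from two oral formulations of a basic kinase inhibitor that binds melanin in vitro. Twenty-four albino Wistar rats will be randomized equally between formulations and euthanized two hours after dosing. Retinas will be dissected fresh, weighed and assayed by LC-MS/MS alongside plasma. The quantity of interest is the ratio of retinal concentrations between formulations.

Tissue will be collected fresh as proposed. Fresh dissection becomes misleading when melanin concentrates a drug in the pigment epithelium and choroid, so that tiny adhering fragments inflate the retinal value. In such eyes, 90 minutes in 10% formalin helps the layers separate. These rats are albino and have no melanin depot, whatever the compound does in vitro. Fixing would add a risk, since measured levels in albino eye tissue may fall by a third to a half.

Each retina will be blotted, weighed, frozen promptly and quantified against matrix-matched standards. The analyst will be blind to formulation. Left and right values will be averaged, making the animal the unit of analysis.

Log concentrations will be compared with Welch's t-test. The difference in means and its 95% confidence limits will be exponentiated to give the geometric mean ratio and its interval. Retina-to-plasma ratios will be a secondary outcome. No pigment correction will be applied, and the conclusions will be limited to albino animals.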